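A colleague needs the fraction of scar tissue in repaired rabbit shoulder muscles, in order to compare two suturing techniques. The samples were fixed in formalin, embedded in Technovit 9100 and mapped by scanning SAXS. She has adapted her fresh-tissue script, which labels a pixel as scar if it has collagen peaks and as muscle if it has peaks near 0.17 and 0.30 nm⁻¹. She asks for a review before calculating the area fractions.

These rules could make scarred muscle appear free of scar. Technovit 9100 can erase collagen peaks while leaving both muscle peaks at roughly 1.4 times native q. Neither toughness nor behaviour in ethanol alone predicts which survive. Refit muscle with broad equatorial Gaussians starting near 0.25 and 0.43 nm⁻¹. Use the collagen rule only if summed meridional profiles show orders of a 64–67 nm period; otherwise, measure scar on stained adjacent sections. The evidence is sparse and bovine, so check unembedded rabbit tissue before comparing the sutures.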